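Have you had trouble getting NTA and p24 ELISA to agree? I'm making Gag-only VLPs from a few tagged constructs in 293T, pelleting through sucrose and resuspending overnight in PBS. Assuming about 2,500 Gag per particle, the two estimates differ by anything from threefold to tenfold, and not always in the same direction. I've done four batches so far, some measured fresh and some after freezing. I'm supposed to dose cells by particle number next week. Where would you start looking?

I'd start with sample handling, since aggregation and freezing can shift the ratio between batches. These methods often disagree severalfold, and 2,500 Gag is only approximate.

1. Measure one prep fresh and thawed by both methods, with fixed NTA settings. Fewer, larger particles indicate clumping, so resuspend gently and spin briefly.
2. If NTA reads high, suspect vesicles, and run a mock transfection prep.
3. Check ELISA lysis and dilution linearity. Kits can under-read uncleaved or tagged Gag, so compare with a quantitative Western.

Sort your existing results by construct and freezing history first, as that may reveal the cause. For next week, use single-use aliquots frozen identically in 5 to 10% sucrose, dose by equal Gag on the Western, and report particle numbers as estimates.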